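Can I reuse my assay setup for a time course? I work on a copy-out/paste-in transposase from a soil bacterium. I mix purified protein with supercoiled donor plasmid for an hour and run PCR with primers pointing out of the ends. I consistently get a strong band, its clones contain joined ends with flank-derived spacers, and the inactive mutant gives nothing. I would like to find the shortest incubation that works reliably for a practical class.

Your band appears because the transposase links its two ends, letting the primers amplify across the join. With some enzymes of this kind, supercoiling may hide that activity, and a blank lane calls for linearizing the donor before incubation. Yours already makes verified junctions on supercoiled plasmid, so keep your setup.

Start one reaction, stop equal aliquots at perhaps 5, 15, 30 and 60 minutes, and amplify them identically alongside the inactive mutant. Repeat on another day, then choose the earliest time that gives a clear band on both occasions.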